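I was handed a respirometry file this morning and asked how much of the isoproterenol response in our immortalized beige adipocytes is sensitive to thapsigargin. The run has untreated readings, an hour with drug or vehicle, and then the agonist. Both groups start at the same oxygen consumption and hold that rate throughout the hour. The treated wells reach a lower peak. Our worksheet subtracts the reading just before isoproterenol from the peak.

Before using the worksheet, I need to know whether its reference reading still represents untreated cells. Thapsigargin sometimes pushes resting respiration upward. When it does, the step from there to the peak shrinks even if the peak is untouched, and I would have to measure from the pre-drug rate to avoid reporting false inhibition.

Here the rate held steady for the whole hour. The pre-drug and post-drug baselines are the same number, so either gives the same answer. The worksheet is fine as it stands.

I will subtract each well's last pre-agonist reading from its peak, average within groups, and report 1 − (mean treated increment / mean vehicle increment). The lower peak reflects a real reduction in stimulated respiration, and I will put the full traces beside the number so that readers can see it.

I will label the result the thapsigargin-sensitive fraction. Attributing it to SERCA takes the ordinary follow-up for an inhibitor, which means excluding toxicity and seeking agreement from an independent approach such as knockdown.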